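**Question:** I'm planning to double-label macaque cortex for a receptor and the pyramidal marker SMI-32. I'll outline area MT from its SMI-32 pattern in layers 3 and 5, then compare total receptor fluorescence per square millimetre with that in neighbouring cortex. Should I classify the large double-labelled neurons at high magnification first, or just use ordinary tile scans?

**Best answer:** One marker is choosing what you measure, so it is fair to ask what else it marks. Shared labels misdirect credit, as when a sensor for the signalling protein Gs also registers Gq/11 activity. SMI-32 can label large multipolar neurons, probably interneurons, and so make their receptors look pyramidal.

Such cells may well be in your sections, but they mislead only when you assign the receptor to a cell type. You are summing fluorescence from all cells in a region. MT's established staining pattern already includes whichever neurons SMI-32 labels, and renaming some would change neither the border nor the sum. Use the tile scans, draw your outlines and compare the regions as usual.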